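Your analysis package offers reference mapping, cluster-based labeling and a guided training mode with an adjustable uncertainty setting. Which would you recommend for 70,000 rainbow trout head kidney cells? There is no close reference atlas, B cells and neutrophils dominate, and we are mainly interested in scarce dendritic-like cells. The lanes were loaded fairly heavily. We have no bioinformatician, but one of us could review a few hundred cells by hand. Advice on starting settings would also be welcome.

I recommend guided training, seeded from a quick round of clustering. Reference mapping would force trout cells into another species' categories, while clustering alone can bury scarce dendritic-like cells among macrophages or B cells.

Start from the filtered count matrices and flag and remove doublets separately for each lane, for example with scDblFinder. This matters with heavy loading, because doublets look ambiguous and can consume your review time. Keep quality filtering gentle, around 200 genes per cell, since neutrophils contain little RNA.

Cluster with about 2,000 to 3,000 variable genes, 30 principal components and a resolution near 1, then subcluster the mononuclear phagocytes. Look for flt3, zbtb46, batf3 or irf8 together with MHC class II, and little immunoglobulin, cd79a or mpx. MHC class II and cd83 alone are not specific enough. Check all paralogs, as trout genes are often duplicated or listed only by LOC identifiers.

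Spend about 120 labels on the seed set, with 10 to 15 for each major population and 30 or so dendritic-like candidates, drawn from all lanes. Include macrophages, T cells, thrombocytes, erythrocytes, progenitors and a doublet or junk class.

Set the uncertainty setting to pick the most uncertain cells. Backing off to a band around a moderate percentile, such as the 75th, can train a worse classifier than random picking, possibly because it skips rare types and difficult boundaries. Review five or six rounds of 30 cells, favoring dendritic-like candidates and their neighbors. The top setting's advantage is less certain if many doublets remain, so watch what it serves you. Reject suspicious cells individually, and if more than about a third of a batch is junk, revisit the doublet and quality filters before touching the setting. Skip cells you cannot call, and stop when the dendritic-like set barely changes over two rounds.

Save about 60 reviews for a final check, split between predicted dendritic-like cells and neighboring macrophages. If the predictions remain unstable, label the phagocyte subclusters directly. That simpler route is also sufficient if your cells form a clean cluster from the outset.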